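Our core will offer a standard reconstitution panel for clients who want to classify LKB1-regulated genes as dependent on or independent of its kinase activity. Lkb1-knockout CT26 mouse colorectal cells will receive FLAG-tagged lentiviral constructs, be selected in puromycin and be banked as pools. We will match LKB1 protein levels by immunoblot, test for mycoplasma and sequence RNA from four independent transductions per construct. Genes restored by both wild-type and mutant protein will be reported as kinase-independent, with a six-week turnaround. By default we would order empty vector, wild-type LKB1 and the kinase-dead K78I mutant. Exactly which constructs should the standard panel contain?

Empty vector and wild-type LKB1 define which genes are restored, so the question is whether K78I alone can support the label you will attach to them. Your design already handles most of the routine problems. Pools avoid clonal effects, four independent transductions capture variation in integration and selection, the vector controls for puromycin, and matched protein levels rule out simple instability of the mutant. The FLAG tag is common to both proteins.

What remains is that you will call a gene kinase-independent whenever the mutant restores it, which assumes that the mutant has effectively no activity in cells. K78I removes the conserved lysine that positions ATP. It is a widely used inactive allele, but substitutions at this lysine leave some activity in certain kinases, and I cannot say that the residue is negligible for LKB1 in CT26. A little could matter here, because lentiviral expression may exceed the endogenous level and LKB1 activates other kinases, allowing a weak input to restore sensitive genes over days. Matching mutant to wild type would not expose this, and all four replicates would reproduce the error. A negative phospho-AMPK blot would not settle it either, since targets of the salt-inducible kinases may have different thresholds.

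A second allele that disables catalysis differently addresses this directly. D194A removes the magnesium-binding aspartate of the DFG motif and, as I recall, still assembles with STRAD and MO25. Simply substituting it would leave you dependent on one allele again, with any structural defect misread as kinase dependence. Including both takes you from twelve libraries to sixteen, run in parallel within the same six weeks.

For a panel whose errors would pass to every client, that risk justifies one extra construct. Order empty vector, wild-type LKB1, K78I and D194A in the same FLAG backbone. Report genes as kinase-independent only when wild type and both mutants restore them, and as unresolved when the mutants disagree.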